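**Handbook: losses during recovery**

A treatment meant to free one thing often dislodges another, and the gap is easily mistaken for biology.

When cells growing out of heart tissue are repeatedly collected with a protease in serum-free medium, later harvests can collapse. The tissue looks spent, although cells still emerge. The enzyme has probably removed the dish coating that they need to grip.

When cultured cells are fractionated, the gene regulator YAP1 washes off chromatin and appears mostly soluble. Histones, the tightly bound control proteins, stay put. In both cases the sturdy part survives, concealing the loss of something more exposed.

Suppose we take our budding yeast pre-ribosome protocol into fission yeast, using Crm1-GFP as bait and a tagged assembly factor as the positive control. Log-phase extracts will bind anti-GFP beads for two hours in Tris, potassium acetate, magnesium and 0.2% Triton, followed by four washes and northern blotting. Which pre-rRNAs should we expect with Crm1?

Binding and washing correspond to the harvest or fractionation, Crm1's hold on cargo to the coating or YAP1, and the assembly factor to the histones. The control could therefore succeed while Crm1 falsely appears to bind nothing.

In budding yeast, this buffer can lose all Crm1-associated pre-rRNAs, including nucleolar 35S. The remedy there involves neither replacing a lost component nor crosslinking: a different buffer recovers 35S, 27S and 20S without added Ran, for unknown reasons. In fission yeast the loss is only a suspicion, so test it.

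1. Prepare 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM vanadate, with protease and RNase inhibitors.
2. Split one extract between the usual buffer and this one, with NP-40 Alternative at 0.2% final.
3. Bind for two hours at 4°C and wash four times in the matching buffer.
4. Check bait recovery and compare RNAs with an untagged control.
5. Interpret a missing precursor only where the known cargoes, pre-40S and pre-60S, are recovered.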